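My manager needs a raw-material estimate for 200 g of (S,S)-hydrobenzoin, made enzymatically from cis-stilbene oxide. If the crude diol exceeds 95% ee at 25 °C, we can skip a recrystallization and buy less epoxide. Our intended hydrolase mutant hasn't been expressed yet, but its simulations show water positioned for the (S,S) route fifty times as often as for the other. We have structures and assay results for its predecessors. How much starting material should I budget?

Keep the recrystallization in your budget, because that fifty-to-one figure cannot even tell you which diol will dominate. Phenyl groups on the reacting carbons bring steric and orbital effects that appear to act only as the bond forms, beyond the reach of ordinary dynamics.

Base the forecast on transition states. Carve a 300–350-atom model around the substrate, water, catalytic residues and pocket, then set protonation, cap it and pin selected boundary atoms. Optimize the reactant and both ring-opening saddle points with B3LYP-D3(BJ)/6-31G(d,p). Refine with 6-311+G(2d,2p), adding zero-point and SMD corrections (dielectric 4) from the optimization level. Validation is sparse, so first confirm that predecessors of opposite preference come out correctly.

With ΔΔE defined as the (R,R) energy minus the (S,S) energy, ee ≈ tanh(ΔΔE/2RT). Your specification needs about 9 kJ/mol, and a plausible 5 kJ/mol overestimate would leave you below 70% ee. Choose a mutant with a much larger gap and a workable barrier, then assay it before purchasing. Budget 183 g divided by the overall fractional yield of purified (S,S)-diol.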